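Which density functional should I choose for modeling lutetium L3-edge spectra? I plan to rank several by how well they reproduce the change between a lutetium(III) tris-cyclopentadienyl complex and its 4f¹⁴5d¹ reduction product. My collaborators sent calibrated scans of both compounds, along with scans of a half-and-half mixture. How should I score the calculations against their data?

Best answer: Most people would start by matching the measured peak shift. However, it is only about 2 eV for lutetium, and unnoticed oxidation could shrink it and favor the wrong functional.

Verify the target first. Take second derivatives of all three normalized spectra with identical grids and light smoothing. Find the trivalent complex's extra minimum 2–3 eV below its main peak. Reduction removes this minimum, while mixing weakens it. Score your calculations only against product scans that lack it while both references show it at similar noise. This supports predominantly divalent material without establishing purity.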